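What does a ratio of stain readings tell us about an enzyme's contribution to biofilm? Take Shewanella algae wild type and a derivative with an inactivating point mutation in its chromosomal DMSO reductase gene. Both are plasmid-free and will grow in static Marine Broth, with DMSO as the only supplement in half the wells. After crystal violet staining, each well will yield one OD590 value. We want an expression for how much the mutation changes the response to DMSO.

Both strains are plasmid-free, and their medium contains no antibiotic or inducer. That detail determines which terms belong in the calculation.

Start with the dye. Dissolving a stained well collects it from every surface, so the reading is the sum of the attached material's signal and a blank. After subtracting the blank, call a strain's baseline B and the increment caused by DMSO D. Untreated wells give B, treated wells give B + D, and the fold response is

F = (B + D)/B = 1 + D/B.

Trouble arises in complementation assays, where an empty vector raises baseline biofilm in static Shewanella algae cultures enough to hide a roughly twofold response. The likely explanation is an added ring of biofilm, V, which changes the ratio to 1 + D/(B + V) and pulls it toward one. Alternatively, the plasmid or its additives could reduce D itself.

Both routes require a vector or the additives used with it. Here the mutation is chromosomal and neither is present, so V is zero and D is unaltered. The original expression stands, and the usual procedure follows.

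1. Grow replicate 200 µl cultures of each strain in a 96-well plate, with and without 35 mM DMSO, alongside medium blanks.
2. Incubate without shaking for 24 h at 30 °C.
3. Rinse, stain with 0.2% (w/v) crystal violet and wash off unbound dye.
4. Dissolve each whole well in 30% (v/v) acetic acid and read OD590.
5. Subtract the blank and calculate F for each strain in each independent experiment.
6. Calculate R = F(mutant)/F(wild type).

An R of one means that the strains respond in equal proportion, while a lower value means that the mutation weakens the response. Report R from the whole-well totals, with a confidence interval across the independent experiments.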